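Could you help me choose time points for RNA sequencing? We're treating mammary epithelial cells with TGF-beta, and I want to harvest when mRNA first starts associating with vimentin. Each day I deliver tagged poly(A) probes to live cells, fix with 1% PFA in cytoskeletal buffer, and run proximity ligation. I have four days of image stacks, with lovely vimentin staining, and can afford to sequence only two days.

Check your fixation before booking anything. PFA, even in that buffer, can suppress vimentin ligation signal despite lovely staining, so you could miss the onset. Your probes hybridize beforehand, so fix for vimentin with cold methanol for 10 minutes, then acetone for 2. Evidence across cell types is lacking, so compare both fixatives twice, on about 30 cells each, with untagged-probe and disrupted-filament controls. Keep whichever gives more specific puncta per probe volume while retaining RNA and filaments. Redo the time course with it, then choose your days.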